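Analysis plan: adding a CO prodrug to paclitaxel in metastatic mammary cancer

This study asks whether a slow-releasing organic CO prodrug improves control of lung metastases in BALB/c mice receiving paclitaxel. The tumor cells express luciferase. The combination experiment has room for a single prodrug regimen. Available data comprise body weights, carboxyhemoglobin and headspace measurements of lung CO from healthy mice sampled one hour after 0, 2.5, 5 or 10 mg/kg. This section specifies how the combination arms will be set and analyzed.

Each lung reading is the sum of an endogenous pool, probably bound to hemoproteins, and whatever prodrug-derived CO remains at sampling. The pool is around 8–9 pmol/mg with an SD of 1–2, enough to conceal an active dose. Requiring an increase could therefore carry an excessive dose into the combination or halt it needlessly. The regimen will instead be fixed by tumor response.

1. The healthy-mouse data will serve to assess tolerability and carboxyhemoglobin. No minimum rise in blood or lung will be required.
2. A three-week pilot in tumor-bearing mice, initially six per group, will compare each tolerated dose, given three times weekly, with its matched CO-depleted product.
3. Concurrent groups will receive the same weekly totals as single injections, where tolerated.
4. Weekly images will be analyzed by generalized estimating equations, clustered by mouse, as log(signal) = a + b×day + c×treatment + d×day×treatment, using natural logarithms.
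5. The lowest tolerated dose will advance if its 95% interval for d lies below zero and its effect is worthwhile. We define that in advance as d of −0.033 per day or lower, which roughly halves fold growth over 21 days. If it fails, the next dose will be considered. If none qualifies, the combination will be postponed.
6. Lung histology will check the imaging result. Nuclear SP1 staining will provide support only, since it is not validated for dose selection.

The main experiment will cross the chosen regimen or its depleted product with paclitaxel or vehicle. The primary contrast will be the growth slope between the two paclitaxel arms, and tolerability will be reassessed.

Lung CO will be tabulated alongside the group size needed to detect a change, 16×(SD/difference)². Evidence on its usefulness is limited, so we will plot it against response before giving it any role in later studies.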